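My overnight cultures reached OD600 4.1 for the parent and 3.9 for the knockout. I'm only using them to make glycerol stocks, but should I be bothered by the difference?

No, go ahead and make the stocks. A 5% difference is within the normal scatter from diluting and reading overnight cultures, and it will have no effect on recovery from the freezer.

Mix 500 µL of culture with 500 µL of sterile 50% glycerol in a labelled cryovial and store at −80°C. There is no need to match the densities. Freeze two vials per strain so that one stays untouched, and scrape from the working vial without letting it thaw.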